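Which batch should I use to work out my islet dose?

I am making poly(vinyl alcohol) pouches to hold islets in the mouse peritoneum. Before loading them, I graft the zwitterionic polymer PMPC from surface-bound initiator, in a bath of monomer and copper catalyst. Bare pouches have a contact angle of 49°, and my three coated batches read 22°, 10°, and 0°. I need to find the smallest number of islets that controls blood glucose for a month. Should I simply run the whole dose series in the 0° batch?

Best answer: Picking the wettest batch is common practice, but it can select the pouch that scars most. Your bath has no free initiator to limit growth, so the PMPC may be micrometres thick. Such layers can wet perfectly while roughening the gel and causing much worse fibrosis than bare material. Scar impedes oxygen and insulin transport, so your apparent minimum dose could largely reflect the coating.

First compare all three batches with bare pouches by optical profilometry, keeping the settings fixed. Remake any that are severalfold rougher, using 50 mM 2-hydroxyethyl 2-bromoisobutyrate as sacrificial initiator with 500 mM monomer. Chain length is approximately conversion times the ratio of monomer to free initiator, and you want about ten units.

A good pouch will show surface phosphorus, no added roughness, and an angle still near 49°. Wash it well and measure residual copper before loading cells.

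Support for short brushes comes from one mouse strain, site, and duration, with roughness only the likely explanation. Check capsules on empty coated and bare pouches before you commit islets.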